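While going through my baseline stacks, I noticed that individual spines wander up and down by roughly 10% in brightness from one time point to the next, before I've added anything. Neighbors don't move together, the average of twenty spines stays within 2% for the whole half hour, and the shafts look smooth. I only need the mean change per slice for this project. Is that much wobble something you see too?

That much wobble is normal for single spines, and your baseline sounds good. It reflects a mixture of photon noise, small differences in focus and region placement, and real fluctuations in spine size.

Your numbers also agree with each other. Independent fluctuations of 10%, averaged over twenty spines, should leave about 10% divided by the square root of twenty, or 2.2%, which is about what you see. Drift or unstable laser power would tend to move neighbors together, while bleaching or damage would give you a sloping average or beaded shafts.

I'd keep the acquisition settings as they are, since extra laser power would risk damage for precision you don't need. Normalize each spine to the mean of its whole baseline, so that one noisy frame doesn't set its reference. Then average across spines and take three or four time points in a window chosen beforehand, such as 45 to 60 minutes after treatment, to get one value per slice. Choose spines for being clearly resolved, and keep the wobbly ones, because selecting those that look brightest in a single frame builds in apparent shrinkage.

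A mean change of 10 to 20% should stand well clear of this noise. Variation between slices and animals will probably matter more, so go ahead with the treatments, interleave your usual vehicle controls, and put any spare effort into more animals.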